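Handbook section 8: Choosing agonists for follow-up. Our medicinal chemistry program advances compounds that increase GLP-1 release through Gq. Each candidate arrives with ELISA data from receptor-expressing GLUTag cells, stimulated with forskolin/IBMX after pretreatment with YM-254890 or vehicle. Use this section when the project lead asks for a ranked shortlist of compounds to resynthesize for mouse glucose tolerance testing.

YM-254890 (YM) lowers forskolin/IBMX-evoked GLP-1 release from GLUTag cells by itself, even at 100 nM. Ranking compounds by how far YM reduces their signal can therefore advance ones that never needed Gq.

1. Retest candidates using 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. This change matters most, because YM spares PMA-evoked release.
2. Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes agonist-evoked calcium flux, starting around 100 nM. This verifies blockade.
3. Include basal, PMA and PMA-plus-compound wells, with and without YM, in receptor and control cells. Proceed only if the PMA response holds, since every score depends on it.
4. Score each pretreatment group as 100 × (PMA plus compound / PMA alone − 1). Shortlist compounds whose boost repeatedly shrinks under YM, checking raw values because ratios hide shifting baselines.
5. If PMA conceals a boost, pilot 50 mM KCl, which largely escapes suppression but is less well tested. Keep forskolin-only assignments provisional until confirmed genetically.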